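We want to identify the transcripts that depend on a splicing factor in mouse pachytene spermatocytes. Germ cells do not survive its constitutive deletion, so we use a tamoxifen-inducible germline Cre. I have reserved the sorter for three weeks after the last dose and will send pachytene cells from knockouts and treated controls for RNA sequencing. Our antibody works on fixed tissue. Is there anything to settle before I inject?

Sequencing at three weeks could falsely suggest that splicing barely changes. Spermatocytes can lose the factor within days without dividing, then die unreplaced, so you would sort mainly cells that escaped deletion.

First section testes 0, 2, 4, 6 and 8 days after dosing. Count pachytene cells per tubule and multiply by the fraction lacking the factor to estimate your yield. Rebook the sorter for the first day when most lack it and counts remain near control levels. Confirm depletion in a fixed piece of testis from every donor.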